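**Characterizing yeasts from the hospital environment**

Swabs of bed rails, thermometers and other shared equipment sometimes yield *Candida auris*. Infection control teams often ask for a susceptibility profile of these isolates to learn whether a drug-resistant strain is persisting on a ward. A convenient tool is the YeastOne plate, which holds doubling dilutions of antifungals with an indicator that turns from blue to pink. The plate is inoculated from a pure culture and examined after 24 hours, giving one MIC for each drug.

The usual endpoint, the first purple or blue well, assumes that inhibited cells leave the indicator largely unchanged. With caspofungin, that assumption can fail. Some wild-type *C. auris* remain active enough to color the full row pink despite growing poorly, and a ward may be wrongly thought to harbor resistance.

When the row shows no color transition, view it from below with a magnifying mirror. Treat the deposit in the drug-free well as full growth, and report the lowest concentration that cuts it approximately in half. Label the result as a growth endpoint. Report it as beyond the range only when no well shows that reduction.

Next, examine anidulafungin and micafungin, retaining the color endpoint because growth reading makes them more likely to miss resistance. If either MIC is over 0.25 mg/L, suspect an *FKS1* mutation and confirm it. Caspofungin by itself is never sufficient evidence.

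Support for this off-label practice is narrow and does not extend to other yeasts from the same swabs. Laboratories should check it against reference microdilution and isolates of known genotype.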